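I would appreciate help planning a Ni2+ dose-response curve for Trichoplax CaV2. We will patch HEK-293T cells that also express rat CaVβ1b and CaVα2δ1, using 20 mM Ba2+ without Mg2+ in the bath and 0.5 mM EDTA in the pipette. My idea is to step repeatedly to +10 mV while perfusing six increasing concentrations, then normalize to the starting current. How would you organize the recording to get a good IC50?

The priority is a current that stays constant when you add nothing. In your preparation, Ba2+ peaks fall with each successive pulse, although Ca2+ peaks do not. Because your highest concentrations come last, you would count that fall as block and make Ni2+ look more potent than it is. Spacing pulses 60 s apart will not solve this, and it happens even when Ba2+ is the only permeant ion in the bath. A short, strong hyperpolarization before each pulse does stop it.

1. Clamp the cell at -100 mV, and allow 30 s from one sweep to the next.
2. Make every sweep a 50 ms prepulse to -200 mV followed at once by your step to +10 mV. Return to -100 mV afterward.
3. Use this waveform from the outset to collect a Ni2+-free baseline. The current will be steady, but smaller than the opening response to a plain step, so never use a plain step as your reference.
4. Perfuse each concentration while continuing the same sweeps, and measure the peak once the block levels off. Keep an eye on leak, since -200 mV can harm the seal.
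5. Calculate the fraction remaining as the peak in Ni2+ divided by the baseline peak.
6. Fit that fraction to 1/(1 + ([Ni2+]/IC50)^h), where h is the Hill coefficient.

Your subunits and control solutions are the ones in which this remedy works, so there is no reason to change them. The cause of the decay is unknown, so describe the prepulse in your methods simply as preventing a pulse-to-pulse loss of current. Keep it on through baseline, every concentration and the final wash, and present the IC50 as measured in 20 mM Ba2+ with that protocol.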